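Dear student,

Read a blood sample hastily and you'll call every cell bearing CD45 a white cell. In cancer patients, some tumour cells carry it too, probably picked up from vesicles that white cells shed. Discard everything with CD45 and you undercount the tumour cells, especially in advanced disease.

A badge that belongs to one population in familiar material can be worn by others elsewhere. With that in mind, I turn to your plan.

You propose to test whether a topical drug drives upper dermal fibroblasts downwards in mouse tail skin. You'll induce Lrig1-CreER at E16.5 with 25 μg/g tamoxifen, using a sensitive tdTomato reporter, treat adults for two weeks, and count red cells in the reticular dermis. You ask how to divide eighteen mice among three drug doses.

Your readout lets a single label certify where a cell came from, so any resident that shares it becomes an immigrant. Red is your CD45, and labelled reticular residents are the misfiled tumour cells. Because you count on the marker where the cytometrist discards on it, your result would be too high. You also lack a stain for a cell's former address, so you need a baseline.

In back skin, sparse induction marks chiefly arrector pili and dermal papilla. Efficient induction also marks abundant sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat, without any drug. The reason is unsettled, and for tail skin I have only a suspicion.

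Settle it by mapping the tails of a pilot litter. Then drop one dose, and give six identically induced mice vehicle, leaving six for each remaining dose. Spread litters across groups and match hair cycle stage. For each mouse, calculate the red fraction of reticular PDGFRα+ cells, leaving out the sheath, and credit the drug only with the excess over vehicle.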